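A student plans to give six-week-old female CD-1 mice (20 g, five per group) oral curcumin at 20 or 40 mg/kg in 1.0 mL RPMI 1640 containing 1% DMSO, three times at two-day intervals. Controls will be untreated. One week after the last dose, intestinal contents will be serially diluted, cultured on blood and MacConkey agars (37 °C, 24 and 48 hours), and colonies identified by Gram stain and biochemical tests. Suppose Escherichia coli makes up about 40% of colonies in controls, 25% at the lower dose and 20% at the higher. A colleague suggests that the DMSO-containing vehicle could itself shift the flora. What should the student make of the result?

For DMSO to explain the result, it would have to reach the gut bacteria at an active concentration and leave a change lasting a week. Each dose contains 10 μL, already diluted to 1%, which bacteria generally tolerate in culture. Growth inhibition usually takes several percent. DMSO is also rapidly absorbed, so far less would reach the lower intestine. The RPMI supplies only a few milligrams of nutrients, against the several grams of food a mouse eats daily. Curcumin, by contrast, is poorly absorbed, so much of it does reach the bacteria. The vehicle's ingredients are therefore an unlikely cause of a lasting halving of the E. coli share.

The volume does need changing for the animals' welfare: 1.0 mL is 50 mL/kg, and about 0.2 mL is appropriate for a 20 g mouse. Giving controls the same vehicle would also match their handling.

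Provided the difference holds across mice, with each mouse counted as one replicate, the student should read it as a probable effect of curcumin. E. coli falls from about 40% to 20–25% of the colonies recovered on these media, one week after dosing. The five-point gap between doses is too small to establish a dose response on these figures alone, but DMSO is no good reason to discount the overall reduction.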